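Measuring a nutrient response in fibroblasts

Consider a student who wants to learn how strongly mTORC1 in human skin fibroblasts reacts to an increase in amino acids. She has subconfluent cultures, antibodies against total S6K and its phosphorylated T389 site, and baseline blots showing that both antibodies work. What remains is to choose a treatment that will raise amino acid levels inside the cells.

The first choice for many is cycloheximide, since amino acids pile up when ribosomes stop using them. Protein degradation continues, however, and unstable regulators dwindle. Among them is NPRL2, which belongs to the GATOR1 complex that restrains mTORC1. At a half-life of about 15 minutes, half an hour removes three quarters of it. Any increase in S6K phosphorylation thus has at least two possible sources.

A sound design delivers the nutrient directly. The student should remove amino acids for 50 minutes, using only dialyzed serum, then restore normal concentrations with a warm, neutral mixture that includes glutamine. Serum and glucose stay fixed. Ten minutes later, she lyses these cultures and mock-treated starved ones, and compares phospho-T389 normalized to total S6K.

The 15-minute estimate describes tagged, overexpressed NPRL2, and a causal link between its loss and activation remains unproven. Where a translation block is essential, she should measure native NPRL2, intracellular amino acids and phosphorylation at 0, 5, 10, 15 and 30 minutes against vehicle. Only increases that precede NPRL2 loss support a nutrient interpretation, and other unstable inhibitors may still contribute.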